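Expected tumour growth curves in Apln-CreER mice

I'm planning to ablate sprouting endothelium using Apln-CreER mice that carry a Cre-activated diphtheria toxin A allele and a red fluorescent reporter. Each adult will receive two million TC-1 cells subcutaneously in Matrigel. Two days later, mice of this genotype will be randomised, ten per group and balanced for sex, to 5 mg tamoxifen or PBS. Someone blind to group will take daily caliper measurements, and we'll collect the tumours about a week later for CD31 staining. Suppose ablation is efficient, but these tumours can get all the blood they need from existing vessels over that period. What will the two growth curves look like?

Calipers measure the bulk of tumour cells, stroma and remaining Matrigel. Killing sprouting endothelium slows the growth of that bulk mainly by restricting its blood supply, and by assumption existing vessels meet the demand throughout. The intended route to a difference is therefore absent.

Tamoxifen is given to only one group, so any action of its own could still separate the curves. A 5 mg dose is substantial, roughly 200 mg/kg, but TC-1 is a lung-derived line driven by HPV E6, E7 and activated Ras, and is not regarded as oestrogen-dependent. Receptor-independent killing generally needs sustained micromolar exposure, whereas circulating tamoxifen is heavily protein-bound and declines over days after one dose. Any antiangiogenic action would matter little when new vessels are unnecessary. To show above caliper scatter with ten mice per group, the drug would need to cut volume by roughly a quarter or more, and a smaller effect is likelier. Tamoxifen-treated mice lacking the toxin allele would settle the attribution if a gap did appear.

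Ablation might also damage the existing supply, but quiescent adult vessels express little Apln and should be largely spared.

The two curves should rise together and largely overlap through the week, with similar final volumes, perhaps after an initial flat stretch as the Matrigel shrinks. CD31 staining may well show fewer new vessels in the tamoxifen group despite that unchanged growth, so overlapping curves would not mean that ablation had failed.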